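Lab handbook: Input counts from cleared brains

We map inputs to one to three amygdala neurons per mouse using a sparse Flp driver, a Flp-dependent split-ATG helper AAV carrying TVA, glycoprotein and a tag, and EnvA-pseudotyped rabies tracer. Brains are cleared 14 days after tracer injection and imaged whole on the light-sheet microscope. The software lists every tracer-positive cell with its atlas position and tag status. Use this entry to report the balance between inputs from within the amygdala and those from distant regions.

The helper reaches many Flp-negative neurons around the injection. As with Cre, even a split-ATG helper can leak enough TVA to admit tracer without a visible tag. These false inputs can rival one starter's local count, and better imaging cannot distinguish them.

1. Inject several Flp-negative mice with identical batches, doses and coordinates. Collect them at 14 days, because labelling accumulates.
2. Clear, image and segment them identically, so their local counts (B) are comparable.
3. Check their spatial spread and confirm that distant regions are empty. Leaky cells apparently make too little glycoprotein for distant spread, so only local counts need correcting.
4. Count local non-starters (L) and distant cells (D) in experimental brains. Calculate (mean L − mean B)/mean D, bootstrapping animals in both groups because both vary.
5. Calculate (L − Bmax)/D per brain, using the highest control count, to see which conclusions hold. Retain brains with L ≤ Bmax, marked as locally indistinguishable from background.
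6. Report raw, control and corrected values, since a few controls cannot establish a strict ceiling.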